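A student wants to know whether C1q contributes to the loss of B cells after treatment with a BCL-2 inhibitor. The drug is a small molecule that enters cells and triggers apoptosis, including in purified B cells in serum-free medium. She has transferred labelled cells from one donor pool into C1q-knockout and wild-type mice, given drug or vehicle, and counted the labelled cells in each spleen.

**1. She should compare depletion directly between genotypes. How?**

She calculates 1 − (treated recovery / mean vehicle recovery) within each genotype and reports the difference with a confidence interval.

**2. When would that comparison mislead?**

It can mislead when an agent must first bind host IgG. Knockouts may differ in antibody amount or subclass, so both genotypes then need the same IgG before challenge.

**3. Does she need that addition?**

No. Her drug works without serum, so its action does not depend on host antibody. Her four groups are appropriate as they stand.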